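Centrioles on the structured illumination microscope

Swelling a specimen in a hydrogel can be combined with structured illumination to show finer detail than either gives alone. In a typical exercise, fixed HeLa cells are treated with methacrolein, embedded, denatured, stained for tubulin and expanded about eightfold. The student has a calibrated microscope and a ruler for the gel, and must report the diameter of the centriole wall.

A hasty result can be about 40% too small, however good the optics. Hours of anchoring, customary with other reagents, leave centrioles expanded only about fivefold in an eightfold gel. Even 20 minutes costs roughly 15%.

Before gelation, give the cells 0.1% (v/v) methacrolein at 37 °C for just 7–10 minutes, then wash promptly in PBS. Much shorter treatment also reduces diameter.

Evidence for this window is limited, so measure about 20 end-on rings. Their mean diameter divided by an independently known native diameter for the same marker should equal the gel factor.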